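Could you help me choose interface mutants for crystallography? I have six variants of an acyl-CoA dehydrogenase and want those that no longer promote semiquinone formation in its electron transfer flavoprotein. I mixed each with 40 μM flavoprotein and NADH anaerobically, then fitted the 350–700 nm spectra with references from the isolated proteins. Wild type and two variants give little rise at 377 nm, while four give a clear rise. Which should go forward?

Hold off choosing until you have counted the radicals. Binding can dim a semiquinone while increasing its yield, so a variant that binds poorly could give a larger optical rise with less radical. Your ranking could even be reversed.

1. Freeze matched endpoints for flavoprotein alone, with wild type and with each variant. Include resting proteins as blanks.
2. Record electron paramagnetic resonance (EPR) spectra under identical, nonsaturating conditions. Convert double integrals to concentrations using 5–80 μM semiquinone standards, or an independent spin standard if conversion is incomplete.
3. Titrate flavoprotein anaerobically with dithionite to its maximal 377 nm peak. Add each partner at working concentration without further reductant, and compare with the dilution-corrected sum of the separate spectra. A rapid drop without partner reduction or loss of EPR signal supports a binding effect.

Crystallize variants whose EPR yield falls toward the flavoprotein-only value, provided wild type really raises it. This optical effect is documented for just one protein pair, and mutations may alter it, so do not apply a shared correction to all six.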